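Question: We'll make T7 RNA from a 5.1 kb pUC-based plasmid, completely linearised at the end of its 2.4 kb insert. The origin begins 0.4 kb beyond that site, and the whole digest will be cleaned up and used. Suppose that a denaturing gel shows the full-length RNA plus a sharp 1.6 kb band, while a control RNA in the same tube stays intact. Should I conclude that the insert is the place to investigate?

Best answer: General RNase contamination would have damaged your control too, so leave that aside. A discrete short product from a plasmid does raise the question of whether the enzyme is reading vector, which can hold unannotated stops. The pUC origin can end roughly half of the T7 transcripts entering it, probably at a terminator-like sequence, and the cure is to exclude it from the transcribed region.

But the polymerase has to get there. Yours runs off at 2.4 kb, and cutting leaves the origin at the other end of the molecule, behind the promoter. Merely sharing the DNA does no harm. There is no reason to remove the backbone or change vectors, so take the ordinary reading and map the short RNA's ends within your insert.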